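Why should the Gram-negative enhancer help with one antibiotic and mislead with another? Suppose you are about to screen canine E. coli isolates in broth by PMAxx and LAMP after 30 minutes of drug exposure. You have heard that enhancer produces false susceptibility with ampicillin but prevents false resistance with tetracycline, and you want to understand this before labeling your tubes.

Both effects occur in broth with the strain pair 22-4183 and ATCC 25922. Their causes are unsettled, and other isolates could respond differently.

1. **After ampicillin, use 25 µM PMAxx alone.** With enhancer, the resistant strain's signal drops as low as that of heat-killed cells. The combination may let dye into cells that remain alive. Alternatively, enhancer may help residual ampicillin inflict real damage. Under either explanation, leaving it out restores the distinction between the strains.
2. **After tetracycline, add 1× enhancer with the dye.** Otherwise the susceptible strain keeps its signal. Tetracycline stops translation, which possibly leaves membranes too intact to admit dye unaided. Adding enhancer does separate the strains.
3. **Expose resistant and susceptible controls to the drugs in every run.** Drug-free live cells tolerate enhancer, and heat-killed cells do not stand in for antibiotic-treated ones, so those two controls can pass despite either error.
4. **Check all controls before reporting.** A failure makes the result indeterminate and calls for a repeat and broth microdilution. Release calls from passing runs as presumptive.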